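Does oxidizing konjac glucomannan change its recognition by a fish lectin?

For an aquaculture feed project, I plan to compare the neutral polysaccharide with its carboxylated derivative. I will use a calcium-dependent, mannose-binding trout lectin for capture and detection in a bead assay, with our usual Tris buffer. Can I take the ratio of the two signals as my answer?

Check first whether that ratio depends on calcium. With human mannan-binding lectin and yeast mannan, carboxylation lowers sandwich signal, and raising calcium chloride from 5 to 30 or 100 mM partly restores it. Your pair may behave differently.

Compare dilutions below saturation in your usual buffer and at those three levels, each blanked separately and maintained throughout. The cause is unresolved, so high calcium is not automatically more trustworthy. Keep your buffer if the ratio holds, and otherwise report the series. For conclusions about the fish, measure at the calcium level where the lectin acts.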